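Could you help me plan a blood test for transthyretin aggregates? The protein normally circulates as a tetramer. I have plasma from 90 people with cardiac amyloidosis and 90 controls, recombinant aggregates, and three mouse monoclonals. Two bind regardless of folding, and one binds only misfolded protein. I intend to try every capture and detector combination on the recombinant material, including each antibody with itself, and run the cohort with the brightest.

Use the recombinant aggregates to confirm that the reagents work, but let plasma choose the pair. With p53, another oligomeric protein, putting one folding-insensitive antibody on both sides can make control plasma read nearly as high as patient plasma, even when that pair is brighter on recombinant aggregates. For transthyretin this is a risk to check, and your misfolding-specific antibody may or may not do better.

1. Set aside one plate for about ten cases and ten controls.
2. Run the candidate pairs on them, including the same-antibody pairs and those using the misfolding-specific detector.
3. Look at how far controls sit above the blank and how much the groups overlap.
4. If controls are high, retest a few with excess non-immune mouse IgG and, separately, with an isotype-matched irrelevant capture antibody. If IgG removes the signal or irrelevant capture reproduces it, improve blocking and compare again. Otherwise native tetramers become more plausible, though naming them requires size fractionation.

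Keep a same-antibody pair if it leaves controls near the blank and separates the groups. Failing that, run the cohort with whichever pair separates them better, even if it is dimmer.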